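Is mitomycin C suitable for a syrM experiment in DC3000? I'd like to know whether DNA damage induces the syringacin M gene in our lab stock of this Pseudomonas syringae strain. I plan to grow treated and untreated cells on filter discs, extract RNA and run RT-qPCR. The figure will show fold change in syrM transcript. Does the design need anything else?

Mitomycin C is suitable. The time to worry about it is when you want to see DC3000 suppress pv. lachrymans-8 in mixed culture. There, induction can fail to reveal competition that shows up after the discs are dried and regrown. Poor release of the protein is the likely obstacle, although that explanation hasn't been proved.

Your readout is RNA. Nothing has to leave the cell or inhibit a neighbour for you to measure it, and mitomycin C does raise syrM transcript levels. Drying would just add a second stress and kill much of your sample.

Use independent biological replicates, give the controls the same solvent, and harvest both groups at matching times. Treat the RNA with DNase, include controls without reverse transcriptase, and normalise to reference genes that stay stable under your treatment. Describe the result as transcript induction, since that is what the assay measures. Go ahead with mitomycin C and RT-qPCR as planned.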